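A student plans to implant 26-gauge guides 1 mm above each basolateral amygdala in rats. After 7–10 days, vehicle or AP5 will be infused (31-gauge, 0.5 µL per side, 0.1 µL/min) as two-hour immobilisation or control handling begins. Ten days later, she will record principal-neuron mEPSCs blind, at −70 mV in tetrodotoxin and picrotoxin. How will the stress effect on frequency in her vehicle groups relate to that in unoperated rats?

The first thing I would consider is the hardware. A 26-gauge guide is about 0.46 mm wide and leaves a glial scar extending roughly a few hundred micrometres, but it stops 1 mm above the target. Only the injector, about 0.26 mm wide, enters the amygdala, and it does so briefly, ten days before recording. To change the stress effect, injury would have to alter excitatory input across much of the sampled population. A narrow track is unlikely to do that if she records healthy cells away from it.

Next is the fluid. Half a microlitre over five minutes is a conventional, gentle infusion for a rat amygdala. Assuming the vehicle is saline or artificial cerebrospinal fluid at physiological pH, any local ionic disturbance should clear quickly relative to two hours of immobilisation, and nothing in it should block the induction of plasticity.

The last concern is that surgery and infusion handling are themselves stressors, which could raise control frequency and narrow the gap. However, she allows 7–10 days for the anaesthetic, analgesics and acute surgical response to subside, and a few minutes of handling is mild beside immobilisation. It would have to produce much of the same lasting plasticity to hide the effect, which is unlikely in rats accustomed to handling. Tetrodotoxin and picrotoxin are applied only to the slices and act alike in operated and unoperated animals.

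I would expect her vehicle groups to reproduce the effect in unoperated rats, with higher mEPSC frequency ten days after immobilisation than after control handling, by a broadly similar margin. Absolute frequencies may shift a little, so stressed versus handled vehicle rats is the right reference for judging AP5. She should confirm placements and avoid patching beside the track, but the design can stand as it is.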